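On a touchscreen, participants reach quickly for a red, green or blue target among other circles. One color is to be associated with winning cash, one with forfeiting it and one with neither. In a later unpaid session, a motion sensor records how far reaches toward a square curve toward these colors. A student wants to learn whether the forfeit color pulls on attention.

**Why not penalize missed reaches most?** Touching the forfeit color would then save money, reinforcing its selection.

**What should happen instead?** Correct touches forfeit 10 cents with 80% probability and otherwise win 10. The winning color gets opposite odds. Neutral touches, mistakes and late reaches yield nothing.

**Won't people stop reaching?** With the rules undisclosed, most should continue, although reaching needs its own pilot. Cover the shortfall by always displaying the least successfully touched color. Then ask what governed payouts, and compare curvature between those who mention color and the rest to check for strategic refusal.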